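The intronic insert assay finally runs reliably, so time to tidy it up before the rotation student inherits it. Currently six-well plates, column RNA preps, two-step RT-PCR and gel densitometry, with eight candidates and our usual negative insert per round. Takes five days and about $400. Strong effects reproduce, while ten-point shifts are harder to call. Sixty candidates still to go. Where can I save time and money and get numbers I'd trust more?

I'd move to 24-well plates, replace densitometry with capillary electrophoresis, and spend the savings on replicates and more negative controls. Ten-point shifts are usually hard to call because of transfection variation, staining and heteroduplexes, and these changes address all three.

Scale the transfection down about fivefold, to roughly 250 to 500 ng DNA per well, using master mixes. Harvest at 24 hours if a pilot matches your current time point. Twenty candidates and four controls fill a plate, so all sixty fit on three plates, repeated on three separate days. For controls, use three unrelated neutral inserts and a known strong insert.

A single negative passes any quirk of its own into every result, and even a published one can contain an intronic element that makes similar candidates look inactive. Screen six to nine length-matched negatives, including yours and the cloning junctions, against conserved intronic and exonic motifs. Test them once in triplicate, since screening can miss active ones. Reclassify any whose shift fits a motif, keep unexplained outliers visible, and carry three typical ones forward. If your usual negative is shifted, rescore earlier rounds.

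Replace individual columns with a 96-well plate or magnetic bead prep including DNase. Keep two-step RT-PCR, since the cDNA lets you repeat cheaply, but use 10 µl reactions. Label one primer with FAM, run a cycle series once to find the exponential range (often 20 to 25 cycles), and send plates for fragment analysis. Calculate each isoform as a fraction of total peak area, with no length correction needed. Get a quote first, as this may become your main cost.

Without a fragment service, use the labeled primer with denaturing PAGE and a fluorescence scanner. Direct cell lysates are cheaper still if they match your purified RNA. Barcoded amplicon sequencing becomes attractive if you expect hundreds more inserts.

Before switching, run one old set of eight both ways, including a couple of borderline inserts. Then fix the calling rule in advance, such as a shift from the same-plate neutral mean that exceeds three standard deviations among the full panel of neutral sequences and holds direction in all three runs. Confirm borderline hits with a fresh plasmid prep.

Expect about three days per batch, plus facility turnaround. Leave the student a plate map, an analysis sheet and aliquots of reference cDNA, which will quickly separate PCR trouble from cell trouble.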